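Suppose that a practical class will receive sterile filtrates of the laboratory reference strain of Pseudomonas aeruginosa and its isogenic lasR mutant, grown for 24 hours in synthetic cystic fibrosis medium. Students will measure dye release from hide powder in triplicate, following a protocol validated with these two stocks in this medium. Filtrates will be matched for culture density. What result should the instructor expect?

One source of activity has been removed, and the assay pools all sources. Such a design can hide a loss, provided that whatever remains is enough to maintain the signal. This may be why hide powder makes some clinical lasR mutants look intact when casein and elastin show them to be deficient. Success with a reference pair therefore cannot vouch for a collection of isolates.

The class, however, will test only the reference pair itself, under conditions in which hide powder distinguishes the two. No conclusion is being carried over to another genetic background.

The instructor should expect clearly less blue dye from the mutant than from its parent. The exercise can run as written, with students pelleting the undigested powder, subtracting the sterile medium blank and comparing the mean absorbances.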